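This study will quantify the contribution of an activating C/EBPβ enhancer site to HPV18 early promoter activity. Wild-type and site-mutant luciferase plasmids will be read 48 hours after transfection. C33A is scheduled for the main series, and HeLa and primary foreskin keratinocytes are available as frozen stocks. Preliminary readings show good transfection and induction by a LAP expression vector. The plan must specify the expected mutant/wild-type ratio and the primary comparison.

A binding site adds activity only where the host can activate through it. We therefore predict a ratio near 1 in C33A, perhaps reflecting its BRM and BRG1 deficiency, versus about 0.25 in HeLa and 0.25 to 0.4 in keratinocytes. LAP induction, being potentially indirect, will not count as validation.

Experience elsewhere is mixed, so we will first test both plasmids and a proven activating-site mutant in all three hosts. The primary comparison will use cells in which that control loses activity. C33A will be analyzed separately against a prespecified equivalence margin.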